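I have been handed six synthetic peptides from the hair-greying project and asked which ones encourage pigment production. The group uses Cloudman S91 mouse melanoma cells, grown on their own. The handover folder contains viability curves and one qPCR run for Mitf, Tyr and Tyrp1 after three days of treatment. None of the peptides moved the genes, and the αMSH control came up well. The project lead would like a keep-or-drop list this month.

Before I drop anything, what could that run have detected? In a follicle, pigment cells receive αMSH and other signals from keratinocytes. These dishes have no keratinocytes, so a peptide that amplifies their signals would have nothing to amplify. The control cannot reassure me, since it brings its own hormone. I need to retest with a trace of αMSH present.

Getting that trace right matters most. I will titrate from 0.02 to 20 nM and take the highest concentration that leaves transcripts, tyrosinase activity and melanin at baseline. The starting guess for B16F10 is 0.2 nM, but S91 may differ. Full stimulation could hide whatever a peptide adds.

My plate needs vehicle, the priming dose alone, 20 nM αMSH, and every non-toxic peptide dose with and without priming, all at equal solvent. Peptide and hormone will go in together, in phenol red-free medium, and I will collect RNA at 72 hours.

I will look at the controls first. If priming alone rises, I must lower it and repeat. The 20 nM wells should induce Mitf and Tyr, though Tyrp1 may stay put. Then I will calculate 2^(−ΔΔCt) for primed peptide against priming alone, and for unprimed peptide against vehicle. The peptide-by-αMSH interaction in a two-way ANOVA on ΔCt will tell me whether the effect depends on priming.

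Anything dose-dependent goes on, still primed, to L-DOPA oxidation at 475 nm and cellular and secreted melanin at 405 nm, with peptide blanks subtracted and values normalized to protein. A peptide that works only with priming gets listed as a potentiator.

Support for this approach is thin and comes from B16F10, so my paired wells will have to show whether it carries over. Even a hit would not prove anything about human hair. For today, all six entries read "no induction alone, potentiation untested".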